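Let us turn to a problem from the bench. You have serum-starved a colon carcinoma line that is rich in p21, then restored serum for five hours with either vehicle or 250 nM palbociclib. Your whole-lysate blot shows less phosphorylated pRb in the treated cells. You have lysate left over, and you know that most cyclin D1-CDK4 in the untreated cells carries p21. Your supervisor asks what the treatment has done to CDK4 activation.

You might precipitate cyclin D1 and predict that both kinase activity and T172 phosphorylation will fall. Expect both to hold up. The decrease appears when you precipitate p21.

How can that be, if most of these complexes carried p21? That figure describes untreated cells. The drug apparently leaves the active complexes p21-free, and your cyclin antibody collects them anyway. Washing should then remove the inhibitor, so they work in your tube. Neither antibody can substitute for the other.

So split each lysate between cyclin D1, cyclin D3 and p21 precipitations. Measure activity, CDK4, cyclin and p21 in each. On two-dimensional gels, divide the most acidic CDK4 spot, the T172-phosphorylated form, by total CDK4. Divide activity by recovered CDK4, and report recovery too, since ratios hide redistribution. Judge the dose by cellular phospho-pRb over total pRb, and do not raise it because the beads stay active.

The evidence is qualitative and comes from one line. Test the explanation by depleting p21 and precipitating cyclin D1 from the supernatant, where the activity should remain.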